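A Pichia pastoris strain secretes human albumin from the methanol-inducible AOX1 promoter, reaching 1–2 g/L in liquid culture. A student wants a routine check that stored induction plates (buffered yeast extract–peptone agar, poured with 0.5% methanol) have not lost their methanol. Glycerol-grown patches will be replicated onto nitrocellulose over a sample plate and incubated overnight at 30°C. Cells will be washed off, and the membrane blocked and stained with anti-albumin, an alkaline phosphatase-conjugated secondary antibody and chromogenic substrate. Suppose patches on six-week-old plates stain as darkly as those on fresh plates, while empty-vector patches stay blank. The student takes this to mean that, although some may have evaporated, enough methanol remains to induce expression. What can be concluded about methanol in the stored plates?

The check depends on staining being weaker when methanol is missing. Blank empty-vector patches rule out antibody cross-reaction and endogenous phosphatase, so the signal is albumin. Fresh plates show that transfer and detection work. Neither control shows what the albumin strain does without methanol.

That matters because AOX1 is controlled by repression as well as induction. Glycerol represses it, but cells moved onto yeast extract and peptone leave that repression behind and still have nutrients for making protein. On a plate that had lost all its methanol, low, derepressed expression would be expected.

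Would so little be visible? This strain secretes grams per litre, and nitrocellulose collects its product directly beneath the patch all night. For illustration, if an induced patch delivered a few micrograms, one percent of that would be tens of nanograms, readily detected with alkaline phosphatase. One might still expect a paler spot, but both membrane binding and colour development saturate, so very different amounts of albumin can look equally dark. The stored plates may well retain enough methanol, particularly if kept sealed and cold, but depleted plates could plausibly give the same result.

The observation therefore shows that the patches produce detectable albumin on stored plates, without establishing that inducing levels of methanol remain. Before adopting the check, the student should run the same strain on otherwise identical plates poured without methanol, alongside fresh and stored ones, and stop development of all membranes together before the fresh signal saturates. Stored plates pass only if they resemble fresh plates and clearly exceed the methanol-free ones. If all three look alike, this blot cannot serve as a methanol check.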